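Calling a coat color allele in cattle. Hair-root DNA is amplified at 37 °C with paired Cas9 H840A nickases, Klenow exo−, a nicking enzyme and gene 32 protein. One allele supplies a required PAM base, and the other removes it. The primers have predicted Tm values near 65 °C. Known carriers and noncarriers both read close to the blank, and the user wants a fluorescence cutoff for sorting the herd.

Likely cause: The reaction may be copying only linearly, in which case no cutoff will give reliable genotypes. Bound Cas9 appears to halt the polymerase coming from the other site. The resulting strand lacks the second primer's flap sequence and pairs only with its 3′ overhang. The quoted 65 °C therefore includes about 16 target-binding bases that have no partner at this stage, and gene 32 protein destabilizes what remains.

Check: Sketch each first-round strand, ending it at the inner edge of the opposite protospacer. Calculate the nearest-neighbor Tm for just those bases of the other primer that can pair with it.

Remedy: If either value is 50 °C or lower, lengthen that primer's 3′ end into the region between the sites until it passes. Expect overhangs of 15–25 bases. Leave the nicking tail and flap segment alone. The threshold is empirical, so try several lengths if your enzymes or temperature differ.

Set the genotyping cutoff only after known carriers separate clearly from noncarriers and a reaction without Cas9 gives no specific product.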